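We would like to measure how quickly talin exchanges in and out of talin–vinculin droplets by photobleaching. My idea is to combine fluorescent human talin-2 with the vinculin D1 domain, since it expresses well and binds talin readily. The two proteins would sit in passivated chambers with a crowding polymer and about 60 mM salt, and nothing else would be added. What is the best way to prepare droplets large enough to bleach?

D1 will leave you nothing to bleach. Although it binds talin, it does not condense talin-2 in crowded, low-salt solution, probably because full-length vinculin is needed to link talin dimers into a network.

What works is the whole protein with both of its head–tail contacts broken, so order vinculin N773A/E775A/K944Q/R945Q/K1061Q. Resist stopping at the first two substitutions, which address just one contact and are unlikely to suffice. Unmodified vinculin is no substitute either. It can join droplets induced by integrin β1D peptide, or cluster talin-2 on PI(4,5)P2 bilayers, but your chambers contain neither activator.

Keep your label on talin. Combine the proteins first, dilute them into buffer containing 50 mM KCl and 0.25% methylcellulose (4000 cP), and allow an hour at room temperature for droplets on the micrometre scale to develop. Prepare two negative chambers at identical salt, one with wild type and one with the nonbinding A50I version of the new construct.

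Once those two are clear and the test chamber has droplets, begin your recovery curves.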